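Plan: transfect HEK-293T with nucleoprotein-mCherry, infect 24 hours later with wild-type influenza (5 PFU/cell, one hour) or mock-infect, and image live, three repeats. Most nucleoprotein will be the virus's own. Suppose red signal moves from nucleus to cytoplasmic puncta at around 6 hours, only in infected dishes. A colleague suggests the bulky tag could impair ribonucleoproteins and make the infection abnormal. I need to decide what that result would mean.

I'll follow a tagged nucleoprotein molecule through the experiment. It is made during the day before infection and carried into the nucleus, where it has no viral RNA to package. Then the cell spends an hour in inoculum and gets a medium change. The mock cells experience the same handling and imaging, so those stresses alone can't explain a change confined to infected dishes. At 5 PFU per cell, nearly every cell should be infected.

The incoming ribonucleoproteins are entirely untagged, so entry and initial transcription begin with normal machinery. Over the next few hours, my molecule is joined by a flood of viral nucleoprotein and can be incorporated alongside it into new ribonucleoproteins. Once M1 and NEP accumulate, these leave the nucleus and gather on Rab11-associated membranes. Cytoplasmic puncta at around six hours fit that sequence well.

Could the tag derail this? A ribonucleoprotein built mostly from fusion protein might well function poorly, and the tagged share will be highest early on, particularly in very bright cells. But to make the infection broadly abnormal, it would have to interfere strongly even as a minority component. I'd then expect delayed export or persistent nuclear signal, whereas the supposed result shows the normal route on the normal schedule.

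Could my molecule simply be aggregating? It has already spent a day in the cell, and it stays nuclear in mock dishes. Infection-specific aggregation is possible, but is a less likely explanation for this timing and pattern than incorporation.

I would read the result as infection-driven relocation of nucleoprotein, most likely tracing normal ribonucleoprotein export and cytoplasmic trafficking. Your colleague's concern doesn't overturn that. I'd favour moderately expressing cells, and would need viral RNA colocalisation only to identify individual puncta as genome-containing. The images would not establish that tagged complexes are packaged into infectious particles.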